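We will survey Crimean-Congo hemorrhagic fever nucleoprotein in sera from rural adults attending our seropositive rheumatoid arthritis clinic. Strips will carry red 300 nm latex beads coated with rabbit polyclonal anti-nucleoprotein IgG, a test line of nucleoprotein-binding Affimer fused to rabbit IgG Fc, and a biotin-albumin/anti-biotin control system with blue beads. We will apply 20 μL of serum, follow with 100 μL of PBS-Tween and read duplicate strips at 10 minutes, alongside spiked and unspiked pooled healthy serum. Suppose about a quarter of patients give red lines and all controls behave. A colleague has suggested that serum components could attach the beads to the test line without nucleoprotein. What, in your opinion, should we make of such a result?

Let's draw what holds a red bead at the line. We intend nucleoprotein to be the bridge, but we have rabbit IgG on the bead and rabbit Fc on the line, so anything that binds two Fc regions will also work. Our patients have seropositive rheumatoid arthritis, so most carry rheumatoid factor. This is typically pentameric IgM against Fc, and it reacts well with rabbit IgG.

Could there be enough? We apply neat serum with no blocking IgG, and the patients' own IgG competes poorly against densely packed Fc on surfaces. High-titre sera could easily account for a quarter of the clinic. By contrast, nucleoprotein circulates only briefly during acute infection, so finding it in a quarter of outpatients is implausible, even in an endemic area.

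Our controls wouldn't warn us. Healthy pooled serum has little rheumatoid factor, and the blue line only shows that the strip ran.

We should therefore read these as probable rheumatoid factor false positives. We can confirm that by rerunning them against an irrelevant Affimer-Fc line, which should also turn red, and after blocking with aggregated nonimmune rabbit IgG, which should suppress the signal while sparing spiked nucleoprotein. Then we should remove the Fc from the test line and check remaining positives by RT-PCR. For past exposure, we need antibody serology.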